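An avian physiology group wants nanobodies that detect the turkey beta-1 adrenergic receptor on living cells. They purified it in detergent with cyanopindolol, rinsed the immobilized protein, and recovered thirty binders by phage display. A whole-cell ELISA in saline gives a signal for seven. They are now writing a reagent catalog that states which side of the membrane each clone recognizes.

Listing the other twenty-three as intracellular could mislabel extracellular binders. Rinsed receptor might retain drug or a drug-bound shape, so selection can admit clones that need occupied receptor on cells. Their signal then depends on occupancy, L/(L + Kd), for ligand concentration L and dissociation constant Kd. In saline, L is zero, so they look negative. At 100 times Kd, occupancy reaches about 99%. Therefore, assay every clone with vehicle, cyanopindolol itself, and several other ligands, maintaining saturation throughout. Check persistent negatives on permeabilized cells before assigning a side.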